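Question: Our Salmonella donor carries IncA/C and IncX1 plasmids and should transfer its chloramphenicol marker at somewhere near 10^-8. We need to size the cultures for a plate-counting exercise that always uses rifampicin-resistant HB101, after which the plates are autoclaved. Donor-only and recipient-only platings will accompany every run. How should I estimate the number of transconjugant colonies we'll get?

Best answer: Spontaneous resistant mutants are the obvious fear at this frequency, but your single-parent plates will reveal them.

Rare transfer into just one strain also recalls a subtler problem. The colonies may hold rearranged plasmids, and the recipient can influence which kinds, for unknown reasons. Labs differ on this, so anyone claiming a transfer route should check several recipients.

That may well happen in your cross, but it misleads only when you draw conclusions about routes or other hosts. You need a count in HB101, and a colony counts once whatever plasmid it holds.

Use HB101 alone. Mate about four independent donor cultures under the exercise's conditions, divide transconjugants by donors, and scale the volumes to give countable plates.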